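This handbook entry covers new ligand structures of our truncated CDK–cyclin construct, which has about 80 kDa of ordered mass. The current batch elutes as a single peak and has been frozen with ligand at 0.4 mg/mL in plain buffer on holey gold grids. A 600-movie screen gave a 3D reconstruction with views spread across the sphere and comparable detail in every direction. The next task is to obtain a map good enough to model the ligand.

Proceed with the existing grids. Small kinase–cyclin complexes sometimes present almost a single view, probably because one face sticks to the air–water interface. When that happens, the map smears, and it is worth testing 200 µM of a lysine-rich additive peptide before freezing. Here the screen already shows broad coverage and even resolution for the very sample being collected, so there is nothing for an additive to correct.

1. Save the angular distribution and directional resolution plots with the grid record. These justify the collection, whereas a single chromatography peak says nothing about orientation in ice.
2. Load the screened grid and select intact squares with ice like that used in the screen. This keeps the main dataset close to the conditions already verified.
3. If more grids are needed, repeat the same preparation and screen them briefly. Leave out peptide and detergent, since the former could introduce unexplained density and the latter often requires much more protein.
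4. Keep the stage untilted. The necessary views are present, and tilting would lengthen the electron path through the ice.
5. Record at 300 kV with pixels of about 0.5 Å, a total exposure of 70 electrons/Å² and an underfocus of 0.8–1.8 µm. These settings balance fine detail against the contrast needed to align small particles.
6. Allow time for tens of thousands of movies. Each particle of this size contributes little signal, even when the orientations are well distributed.
7. Run 2D classification and 3D refinement during acquisition. Live processing reveals deteriorating ice or particle quality while there is still time to change squares.
8. Refine the full dataset and inspect the pocket before fitting the ligand. Neighbouring side chains should be clear, because a good overall resolution does not guarantee a well-defined binding site.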